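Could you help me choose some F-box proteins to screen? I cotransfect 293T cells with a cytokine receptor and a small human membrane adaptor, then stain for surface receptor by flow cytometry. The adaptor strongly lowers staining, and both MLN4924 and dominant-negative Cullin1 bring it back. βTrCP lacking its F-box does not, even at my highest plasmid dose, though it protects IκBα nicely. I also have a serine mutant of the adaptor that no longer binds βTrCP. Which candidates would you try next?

Keep βTrCP at the top. Your two rescues implicate an SCF ligase, and protecting IκBα validates the truncated construct only for IκBα. It can leave another dependent target unrescued at any dose. The evidence for this is narrow, so settle your case genetically.

1. Knock out βTrCP1 and βTrCP2 together. Sequence every allele, because 293T cells may carry three or more.
2. Stably restore each paralog on its own. Adaptors can have preferences, as HIV-1 Vpu does for βTrCP2.
3. In every line, divide staining without adaptor by staining with it. If βTrCP is required, this ratio will approach one in the knockout and rebound with the relevant paralog.
4. Run your serine mutant alongside. Its difference from wild type should close in the knockout and reopen with add-back. If it stays open, those serines may also recruit something else, such as trafficking machinery.
5. Titrate the receptor, blot for total protein, and include a known dependent target and an insensitive one.

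Start your screen if the receptor still disappears in a verified knockout that rescues the known target.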